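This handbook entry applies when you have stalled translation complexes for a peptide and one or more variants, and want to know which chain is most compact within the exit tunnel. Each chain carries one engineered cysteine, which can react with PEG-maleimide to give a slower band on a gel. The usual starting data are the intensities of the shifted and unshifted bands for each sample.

1. Scan cysteines from about 45 to 20 residues from the peptidyl transferase centre, because one position cannot establish conformation.
2. Calculate shifted/(shifted + unshifted) and identify each construct's outer plateau. Extended chains can plateau at roughly half the level of compact ones, so treating low labelling as burial can invert the ranking.
3. Divide each construct's values by its own plateau to remove that difference.
4. Report the interval where the ratio falls through one half. A more distant boundary means more residues fit inside, and hence greater compaction.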